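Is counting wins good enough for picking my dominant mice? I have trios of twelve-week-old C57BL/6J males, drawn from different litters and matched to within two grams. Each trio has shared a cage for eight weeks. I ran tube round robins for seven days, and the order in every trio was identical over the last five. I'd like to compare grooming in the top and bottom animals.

Ranking by tube wins is standard, and its weakness is that even random wins yield an order. That matters for individually caged strangers meeting only in the tube, who may not settle within a week without home-cage encounters first. Your trios have lived together for eight weeks, so that concern doesn't apply, and their ranks have held. Count the wins and go ahead with your grooming comparison. Labs report mixed results on how ranks settle, so check in your existing records that pairwise winners repeat well over half the time.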